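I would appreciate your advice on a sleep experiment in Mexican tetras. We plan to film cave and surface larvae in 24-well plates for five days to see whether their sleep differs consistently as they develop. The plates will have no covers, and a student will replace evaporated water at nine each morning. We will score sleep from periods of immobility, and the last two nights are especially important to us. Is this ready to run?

Add a housing pilot first. Your morning routine will dilute salts that have been concentrating since the previous day. Such swings may explain why zebrafish larvae in refilled wells lose vigor sooner than those in sealed plates. If your tetras fade too, you could score the inactivity as sleep on the nights you care about most.

Zebrafish show no noticeable harm under film between days 4 and 7, but your species, plate and duration all differ, and oxygen could become limiting. Test under exactly the conditions you intend to use.

1. Split a cave clutch and a surface clutch, each between open wells refilled daily and wells sealed with optical adhesive film.
2. Load extra larvae on the sealed side, and exclude wells with trapped bubbles.
3. Record all groups together for five days, leaving the film on without refills and checking for distress.
4. Within each population, compare survival, final-day activity and day/night contrast, and count the lost wells.

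Seal the main experiment if both populations do at least as well under film and enough wells remain. Otherwise, test another film or keep both populations in refilled wells.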